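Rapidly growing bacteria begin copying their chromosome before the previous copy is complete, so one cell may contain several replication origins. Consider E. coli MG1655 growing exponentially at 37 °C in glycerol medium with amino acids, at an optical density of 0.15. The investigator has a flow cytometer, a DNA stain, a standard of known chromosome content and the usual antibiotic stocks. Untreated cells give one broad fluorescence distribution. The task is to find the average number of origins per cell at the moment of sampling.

Most people would first reach for chloramphenicol to stop production of the initiator DnaA, add cephalexin to stop division, and let existing forks finish. Each origin should then yield one chromosome. This procedure, called runout, is accurate only if initiation stops promptly.

Chloramphenicol halts translation almost at once, yet initiation carries on longer than it does in rifampicin. The likely, unproven reason is that transcription near the origin helps it fire when DnaA is scarce, and only rifampicin removes that help. Cells about to initiate therefore move from two chromosomes to four, or from four to eight, and the mean can be roughly a quarter too high. The extra rounds finish, so the peaks look excellent, and waiting longer corrects nothing.

The choice of drug thus matters most.

1. Add rifampicin (300 µg/ml) and cephalexin (36 µg/ml) together to the growing culture.
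2. Incubate for about four hours. In unfamiliar conditions, sample until the histogram stops changing.
3. Fix, stain and measure the cells, assigning peaks against the standard.
4. Confirm that the peaks are discrete. If unsure, check that the qPCR origin-to-terminus ratio approaches one. Both tests show only that replication finished.
5. Calculate mean origins as Σ n·f(n), where f(n) is the fraction of cells with n chromosomes.

Experience with the chloramphenicol bias is mixed across laboratories, and no fixed correction applies. To check it, split a culture between rifampicin and chloramphenicol (200 µg/ml), each with cephalexin, and take the ratio of the means. A completed, division-blocked chloramphenicol runout alone supplies an upper bound.

Rifampicin itself has not been shown to act instantly, and it can fail when DnaA is hyperactive or strongly overproduced. In such strains, use origin-to-terminus ratios from untreated cells, which describe replication without giving origins per cell.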